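I could easily take a protein that lingers in a frog egg degradation assay to be inherently stable. But the blood cell lysate used to make it can add phosphates beforehand, hastening its conversion to a protected form, so the degradable share reads low.

Extra PCR bands are similarly deceptive. When a long and a short splice variant are amplified together, their strands can pair into looped hybrids that resemble new variants on a gel. The mechanisms differ, but both procedures manufacture forms that get credited to the sample.

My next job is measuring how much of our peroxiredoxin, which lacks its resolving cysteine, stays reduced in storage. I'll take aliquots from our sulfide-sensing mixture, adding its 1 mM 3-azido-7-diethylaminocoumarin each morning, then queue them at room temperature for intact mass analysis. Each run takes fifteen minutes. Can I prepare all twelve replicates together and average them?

My preparation also leaves a susceptible molecule in reactive company. The dye mixture is my lysate, and any new peaks would be my hybrid bands. Reduced protein would read low, probably more so late in the queue, and I'd blame storage. Unlike the hybrids, these products involve covalent changes, so denaturing the sample is no remedy.

Millimolar azidocoumarin can modify this thiol within an hour at room temperature, needing neither copper nor alkyne. I should list the sulfenamide at +230.27 Da, the azide's mass minus N₂, and sulfur loss at −32.06 Da. Before averaging anything, I'll follow one mixture across the full three hours beside vehicle-only and thiol-blocked protein. For the storage measurement itself, I'll draw all twelve aliquots before adding dye.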